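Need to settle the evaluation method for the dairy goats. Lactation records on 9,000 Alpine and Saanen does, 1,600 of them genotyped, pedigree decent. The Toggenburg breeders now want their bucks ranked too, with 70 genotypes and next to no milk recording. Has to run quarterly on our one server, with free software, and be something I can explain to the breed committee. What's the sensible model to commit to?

Commit to single-step GBLUP with a repeatability animal model for Alpine and Saanen together. It uses all 9,000 does, genotyped or not, and runs easily on one server. You can tell the committee it is the usual pedigree evaluation, with DNA refining who is related to whom.

Fit herd-year-season, parity, kidding age and breed as fixed effects, with animal and permanent environment random, on standardised lactation yields. Blend 95% genomic with 5% pedigree relationships, and re-estimate variances every year or two. BLUPF90 is the usual choice, but check that its free licence covers routine evaluations. Otherwise, this size is manageable with sparse matrices in R.

Before launch, hide the last two years' records and compare against pedigree BLUP within each breed. Separate breed evaluations are just as defensible if they validate as well.

I wouldn't publish Toggenburg rankings yet. Predictions transfer poorly between breeds, and 70 genotypes with almost no records can neither train nor test a model. Offer those breeders parentage checks and inbreeding reports now, and ask them to start milk recording, with some bucks shared across herds. Around 15 to 20 recorded daughters gives a buck a useful first proof. Agree a publication threshold now, say 0.3 reliability for every breed, so they have a clear target.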